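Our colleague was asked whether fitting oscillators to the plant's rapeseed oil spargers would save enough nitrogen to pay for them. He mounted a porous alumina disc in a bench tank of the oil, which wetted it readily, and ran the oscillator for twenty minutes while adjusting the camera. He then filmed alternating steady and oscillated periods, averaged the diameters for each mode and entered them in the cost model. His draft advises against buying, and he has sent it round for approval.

The recommendation should wait, because none of the footage represents a sparger that has never been oscillated. In a viscous, wetting oil, reverse pulses probably narrow the pores with liquid. Steady bubbles may then remain smaller by a quarter or more, for half an hour or until the disc is dry. The camera adjustment exposed the disc before the first control, and alternation kept renewing the exposure. The cost model may therefore be seeing only about half the true diameter difference.

Reanalysis cannot supply the missing baseline. He should drain, clean and dry the tank and disc, refill, and adjust the camera on steady gas. Once size is stable, he should finish all steady recordings, over a period as long as the oscillated block. Only then should he oscillate, match outlet flow and record after settling. If the difference clearly exceeds extrapolated baseline drift, those diameters can go into the payback calculation.

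Too little is known to justify a standard correction factor. A separate steady series at the end will show how much carryover this oil produces.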